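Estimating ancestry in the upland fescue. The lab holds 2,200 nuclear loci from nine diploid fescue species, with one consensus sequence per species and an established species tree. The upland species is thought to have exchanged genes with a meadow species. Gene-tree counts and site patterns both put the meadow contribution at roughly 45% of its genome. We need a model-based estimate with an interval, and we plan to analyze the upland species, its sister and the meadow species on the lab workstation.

Reducing a bpp analysis to three species is risky when single sequences are used to test a contribution of a few percent. Such a verdict can change with the species included and the other gene flow modelled, so it needs comparisons of both, including an all-species run. Here the expected contribution is nearly half the genome. There is no faint signal to rescue or lose, and strong events appear much less vulnerable. Proceed with the planned triplet.

1. Extract the three species and inspect the alignments. Paralogs and misaligned stretches can distort gene trees whatever the strength of introgression.
2. Fix the established topology and add the exchange between the meadow and upland species. Allow both directions, so that the data can distinguish donor from recipient.
3. Set `thetamodel = linked-msci`. This keeps a branch's population size constant across the event and avoids estimating unnecessary parameters.
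4. Give each introgression probability φ a uniform prior, and choose priors for population sizes and root age that suit these grasses. A badly scaled prior can pull the estimates.
5. Time a short pilot, then run two chains from different seeds. Compare their traces and effective sample sizes, because an interval is meaningful only after convergence.
6. Check the introgression time. If it sticks at a divergence time, try the adjoining branch and then both placements, since the event may have involved an ancestor.
7. For each direction, calculate B ≈ Prior(φ<ε)/Posterior(φ<ε) at ε = 0.01 and 0.001. B > 100 supports gene flow, and B ≤ 0.01 rejects it. If no samples fall below ε, say so, because the chain cannot then give an exact value.
8. Report φ for the meadow contribution, its 95% interval and B, and name the species analyzed so that others can repeat the fit.

An estimate near the expected size completes the job. It does not call for days of nine-species runs under alternative models.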